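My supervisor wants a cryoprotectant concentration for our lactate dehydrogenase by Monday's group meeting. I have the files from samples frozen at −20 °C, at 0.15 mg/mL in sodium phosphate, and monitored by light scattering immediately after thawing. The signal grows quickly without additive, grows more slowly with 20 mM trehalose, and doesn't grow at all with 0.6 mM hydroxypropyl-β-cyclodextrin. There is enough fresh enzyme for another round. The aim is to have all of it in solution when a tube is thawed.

The usual move would be to pick the lowest dose that stops the signal growing, but that can select a tube in which nearly all the enzyme is insoluble. Large aggregates form before recording begins and dominate the scattering, so merely arresting their growth flattens the curve. Cyclodextrin at 0.6 mM might help this protein, or I might need around a hundred times more. Only a recovery measurement will tell me.

I'll spend the remaining enzyme on both additives, from 0.1 mM up to roughly 100 mM for cyclodextrin and 300 mM for trehalose, plus an unprotected control. Once they have been frozen and thawed, I'll pellet the aggregates, preferably with a short ultracentrifuge spin, and read the protein absorbance left above the pellet. Calling that A, and the never-frozen reading A₀, I get the fraction lost from 1 − A/A₀.

On Monday I'll propose whichever condition brings that loss to zero, even if it reverses the scattering order. We should check folding and activity before committing the stock.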